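Why can the most thorough removal make the worst control? Chelating calcium stops *Clostridioides difficile* spores germinating, which makes a calcium signal look essential. However, traces of calcium probably also serve as a cofactor, and ordinary buffer without added calcium preserves them. Anything with two roles invites this mistake.

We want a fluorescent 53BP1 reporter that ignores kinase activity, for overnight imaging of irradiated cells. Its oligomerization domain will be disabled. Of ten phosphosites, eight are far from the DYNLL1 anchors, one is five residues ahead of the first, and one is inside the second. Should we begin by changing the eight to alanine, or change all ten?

The larger edit reaches into a partner's docking region. Removing shared material can stop a second process, whose failure is then blamed on the first.

| Spores | Reporter |
|---|---|
| Calcium signal | Phosphorylation |
| Probable cofactor role | DYNLL1 binding |
| Chelation | Ten alanines |
| Ordinary buffer | Eight alanines |

Expect the ten-site reporter to lose nearly all foci, suggesting that no kinase-independent version could work. The roles here overlap by position, so the remedy is mapping instead of adjusting a dose.

Begin with eight. Even outside the anchor, the upstream substitution weakens binding, probably directly, and adds to the second motif's defect. Preserve each anchor with at least five residues before it and a few after. The retained sites remain untested, so mutate them separately and together, measuring binding and foci against the parent and an anchor-disabled control.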